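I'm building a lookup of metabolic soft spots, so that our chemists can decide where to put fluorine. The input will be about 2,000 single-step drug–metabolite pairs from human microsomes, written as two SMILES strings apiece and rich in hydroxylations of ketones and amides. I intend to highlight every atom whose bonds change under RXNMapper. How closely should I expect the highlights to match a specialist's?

Best answer: Consider what two strings leave unsaid. The product has gained something, and its supplier isn't in the record. When software has to pair up "before" and "after" under those conditions, it may take an old component for the new one, and imply rearrangements to make the story fit.

Your missing supplier is molecular oxygen, and your ketones and amides offer ready substitutes. A carbonyl oxygen can get mapped onto the fresh hydroxyl, so that the carbonyl lights up as well as the true site. Your chemists could then spend weeks modifying a part of the molecule that was never attacked.

The size of the problem can't be reasoned out, and is known from just one database. As a rough guide, expect half of RXNMapper's labels to be exact and a third to be only partly right. Plain maximum common substructure (MCS) alignment gives nearer two thirds exact and one in eight partly right. Reuse of existing atoms is probably behind the difference, which doesn't extend to every learned mapper: LocalMapper is level with MCS.

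Build the lookup on MCS. Where the metabolite contains the whole parent, highlight the atom that gains a neighbour, plus any symmetry equivalents. When you check against your specialist, count exact, partial and neighbour-only matches separately, because accepting any overlap can make RXNMapper look the better choice.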